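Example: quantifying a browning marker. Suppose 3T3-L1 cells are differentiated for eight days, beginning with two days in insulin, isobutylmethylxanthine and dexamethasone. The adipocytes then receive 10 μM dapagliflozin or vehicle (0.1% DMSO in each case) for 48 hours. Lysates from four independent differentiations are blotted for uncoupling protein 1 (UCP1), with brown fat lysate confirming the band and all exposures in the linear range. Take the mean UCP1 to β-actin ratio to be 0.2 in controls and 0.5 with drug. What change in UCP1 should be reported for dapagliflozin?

Let's start with the arithmetic. We have 0.5 with drug and 0.2 with vehicle, so the ratio between them is 2.5. Before we write that down as a change in UCP1, we should check both halves of the measurement.

On the bottom we have β-actin, which falls as 3T3-L1 cells turn into adipocytes. That would matter if we were comparing preadipocytes with mature cells. Here, though, both groups have had the same eight days of differentiation before we add anything. For actin alone to produce our result, the drug would have to cut it by 60% in 48 hours. That is unlikely, and we would see it plainly in lanes loaded with equal protein.

On the top we have UCP1, which is scarce in these cells, so we might worry about measuring background or a related mitochondrial carrier. The brown fat lysate supports the band's identity, and the exposures are in the linear range. A faint control band could make the exact fold change less precise, but we have no particular reason to think it has created the difference. The DMSO is matched, so the solvent doesn't explain it either.

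So we report that 10 μM dapagliflozin for 48 hours raised UCP1 protein, normalised to β-actin, about 2.5-fold over vehicle. That is a 150% increase, from 0.2 to 0.5, and we give it with the spread across the four differentiations. We describe it as an increase in a browning marker, since a claim about heat production would need respiration measurements.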